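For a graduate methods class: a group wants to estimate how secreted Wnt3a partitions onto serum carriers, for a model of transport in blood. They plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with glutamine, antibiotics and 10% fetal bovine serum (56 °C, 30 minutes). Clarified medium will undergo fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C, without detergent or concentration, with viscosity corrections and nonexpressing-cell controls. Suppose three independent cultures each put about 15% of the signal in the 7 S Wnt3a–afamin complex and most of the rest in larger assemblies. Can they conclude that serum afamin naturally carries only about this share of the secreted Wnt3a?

I'll first check whether 15% describes the sample fairly. Nonexpressing controls account for serum fluorescence, viscosity corrections support the sedimentation assignments, and omitting detergent and concentration avoids two obvious ways of rearranging a lipidated protein. Clarification and adsorption could remove some Wnt, so the denominator is really recovered fluorescence, but losing aggregates would raise afamin's apparent share and wouldn't explain a low one. GFP could alter partitioning, although the 7 S complex shows that the tagged protein can bind. I can accept the figure for this medium.

The harder issue is what the Wnt met when it left the cell. Its lipid needs shielding, whether by afamin, lipoproteins, membranes or other Wnt molecules, so its distribution depends on how much competent carrier is available. Here the afamin came from serum held at 56 °C for 30 minutes. That treatment is intended to inactivate complement, but it can also unfold or aggregate other proteins. I don't know how much of afamin's Wnt-binding activity survives it, and nothing in the experiment measures that. If much is lost, Wnt would be diverted into larger assemblies, giving just this pattern. Damaged afamin could even sit within those assemblies and go uncounted. Three cultures would reproduce the same bias, and the control cells would not expose it.

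The serum was then diluted tenfold. That preserves the ratios among serum carriers, but reduces their supply relative to overexpressed Wnt, which could favour self-association. Fetal bovine serum also differs from adult blood in its carrier composition, so I can't assume the fraction transfers.

They should not draw that conclusion, because there is a real risk that the medium understates afamin's natural share. I would repeat the cultures with heated and unheated portions of one serum lot, across a range of serum concentrations, present during secretion because assemblies may not redistribute afterwards. Until then, 15% describes tagged Wnt3a in 10% heat-inactivated fetal bovine serum and should stay out of the blood model.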